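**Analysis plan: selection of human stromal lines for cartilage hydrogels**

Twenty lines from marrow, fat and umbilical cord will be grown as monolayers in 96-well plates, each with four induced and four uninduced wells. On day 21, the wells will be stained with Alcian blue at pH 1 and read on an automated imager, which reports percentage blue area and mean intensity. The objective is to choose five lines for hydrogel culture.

**Origin of the signal.** A pixel turns blue when it covers either deposited matrix or a stained cell. Induction can make the cells of a poor line stain internally, giving it the same area and intensity as a cartilage-forming line. Because controls lack this induced staining, subtracting them leaves it in. Selection will therefore rest on extracellular stain alone.

**Classification.** We will acquire paired brightfield and phase contrast images at 10× and 20×. A reader blind to line will label fields unstained, intracellular, extracellular or mixed. Blue must extend beyond cell outlines to count as matrix. Aggregates without matrix at their margins will be recorded as unresolved.

**Decision rule.** A line is eligible if extracellular staining consistently exceeds its own controls. Eligible lines will be ordered by the proportion of matrix-containing fields, induced minus uninduced, with differences inside replicate scatter treated as ties.

**Verification.** This ordering is unvalidated, particularly within one tissue. Selected lines and one rejected line will be assessed after 28 days in hydrogel for safranin O staining, collagen types II and I, and mineralisation.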